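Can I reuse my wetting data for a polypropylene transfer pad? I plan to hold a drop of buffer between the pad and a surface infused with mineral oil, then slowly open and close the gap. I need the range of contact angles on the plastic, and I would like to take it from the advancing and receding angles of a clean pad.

Check first, because oil can cross the bridge. With glycerol–water, 20 cSt silicone oil and one silane coating on glass, that widens the solid's angle range and removes its plateaus. The glass contact line barely moves, and the infused end does most of the sliding. Your materials may behave differently, so screen them.

1. Slowly add and withdraw buffer from a drop on the pad until its edge advances and recedes. Record the difference between the two angles.
2. Let a little mineral oil reach the drop, and repeat.
3. Do this on several spots, alongside oil-free controls cycled for equally long.

If the range widens beyond the controls' drift and scatter, discard your clean-pad angles. That result won't tell you why it widened. A narrower or unchanged range doesn't justify calling the pad slippery or dry, since the bridge may deliver a different amount of oil.

For your final numbers, film the actual bridge with oil present, and measure angle and contact radius against gap separately at each end.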